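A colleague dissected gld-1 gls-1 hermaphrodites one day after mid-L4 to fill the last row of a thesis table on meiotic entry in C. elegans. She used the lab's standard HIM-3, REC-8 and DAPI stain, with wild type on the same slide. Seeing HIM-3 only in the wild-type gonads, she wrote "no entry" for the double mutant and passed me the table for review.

Stain a fresh batch with phospho-specific anti-SUN-1, anti-REC-8 and DAPI, and rescore that row. Count a gonad as positive when nucleoplasmic REC-8 falls sharply, crescent-shaped nuclei appear, and nuclei past that boundary carry phospho-SUN-1 at their envelopes. Scattered stained nuclei are insufficient, as they may be dividing.

Germ cells of this genotype enter meiosis without detectable HIM-3, so her criterion can make entry throughout the sample look like a total block. Losing RNA regulators can abolish a signal while sparing the transition, which good wild-type staining cannot rule out.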